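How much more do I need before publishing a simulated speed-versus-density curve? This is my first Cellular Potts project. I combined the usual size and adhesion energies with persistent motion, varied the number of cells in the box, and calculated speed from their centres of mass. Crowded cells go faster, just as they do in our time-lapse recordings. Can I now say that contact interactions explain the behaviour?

Most people would add random seeds and tighten the error bars. Unfortunately, every seed can share the same defect. Your energies allow a cell to exist as scattered islands of pixels, and propulsion can drive those islands through other cells. Traffic that should jam then appears to flow quickly.

Look at the dense configurations with cells coloured by identity. For each density, calculate the proportion of cells having more than one connected component, without counting a wrap around the box as a break.

Most importantly, run every density again with connectivity required and no other edits. In Morpheus, add ConnectivityConstraint. Make sure solitary cells still migrate sensibly, retuning afterwards if necessary, and explore reasonable propulsion and adhesion values. An upward trend that is lost once cells stop splitting should be treated as a simulation artefact.

Should the trend hold, compare persistence time with your recordings and remove terms to locate the cause. Even then, you can claim only that contact interactions are sufficient. Ruling out secreted factors needs bench work.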